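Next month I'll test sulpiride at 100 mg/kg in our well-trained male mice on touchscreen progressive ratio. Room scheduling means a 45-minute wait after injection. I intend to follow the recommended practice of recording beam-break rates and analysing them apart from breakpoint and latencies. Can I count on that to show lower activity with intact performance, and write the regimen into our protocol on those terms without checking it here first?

I can rely on the separate analysis to look for an effect that task scores miss. I can't assume what it will find.

The pattern I have in mind, about 30% less activity with no clear change in breakpoint or latencies, belongs to 100 mg/kg at 20 minutes. At 50 mg/kg and 40 minutes, breakpoint goes down along with front activity. Timing is a likely explanation, though it isn't established, since the doses differ too. My longer wait therefore needs its own check.

I'll borrow enough room time to run 20 and 45 minutes side by side at 100 mg/kg, each with a matching vehicle session. For each mouse I'll work out 100 × (drug/vehicle − 1) for front rate, rear rate, breakpoint, collection latency and post-reinforcement pause, and then put confidence intervals on the means.

“Intact” also demands more than a nonsignificant difference. I'll set the smallest meaningful task changes now, and use that description in the protocol only if activity clearly falls at 45 minutes while the task intervals exclude them.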